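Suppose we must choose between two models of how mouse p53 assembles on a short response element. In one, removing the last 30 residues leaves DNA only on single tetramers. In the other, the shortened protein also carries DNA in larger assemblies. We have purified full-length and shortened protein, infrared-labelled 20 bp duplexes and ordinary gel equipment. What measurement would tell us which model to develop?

The models differ in which sizes of assembly hold DNA, so start from how a gel produces information about size and DNA.

Native mobility depends on charge and shape as well as mass. A shifted band therefore shows binding without readily giving a subunit count. SDS mobility gives apparent size, but SDS separates subunits unless they have been cross-linked. This leads us to fix the protein.

Dye appears wherever the duplex finishes its run. Since glutaraldehyde reacts poorly with duplex DNA, one might predict that all the dye would run free in SDS. That prediction fails for p53. After mild fixation, short duplexes accompany single, double and triple tetramers through a cold SDS gel. Retention is established for human and mouse protein, with or without the last 30 residues. One lane can thus supply both measurements:

1. Combine up to 2.5 µg of either protein with up to 250 ng labelled duplex in 50 µl, matching molar amounts between constructs.
2. Incubate for 5 minutes on ice and 15 minutes at 25°C.
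3. Add 5 µl fresh 0.25% glutaraldehyde and leave for 20 minutes at 25°C.
4. Add SDS sample buffer. As precautions, omit heating and equalise time in SDS.
5. Separate on a 4–12% MOPS SDS gel at 4°C and 150 V for about 3.5 hours.
6. Record the infrared image, stain for protein, and align the two.

Next, consider what else produces each signal. Fixation gives higher protein bands even without DNA, so only the dye reports binding. Nonspecific DNA labels the single tetramer and faintly the double, so specificity requires competition between specific and nonspecific duplexes bearing different dyes. Finally, intensity reflects the DNA bound multiplied by an unknown retained fraction, so it cannot supply binding constants for either model.

The deciding observation is the position of the dye. If the shortened protein carries the specific duplex at double or triple tetramers, develop the second model.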